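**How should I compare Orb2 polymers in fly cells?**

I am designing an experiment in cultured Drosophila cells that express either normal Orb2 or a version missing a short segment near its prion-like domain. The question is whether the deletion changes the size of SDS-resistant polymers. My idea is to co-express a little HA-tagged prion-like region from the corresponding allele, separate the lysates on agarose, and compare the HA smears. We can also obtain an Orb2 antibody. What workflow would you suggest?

**Best answer**

The usual shortcut is to treat a tagged aggregation domain as a passive marker, but it becomes part of the polymer and can alter the comparison. Yeast Sup35 provides the warning. Removing residues 98–111 makes its aggregates a little bigger in strong [PSI+] 74-D694 cells, yet that difference disappears when each strain carries just one matching tagged fragment. This doesn't happen with every Sup35 mutant, and it isn't established for Orb2. Treat it as something to check in your cells.

First, get the Orb2 antibody and make sure it recognizes both versions. Prepare cells without the fragment, verify similar Orb2 abundance on a denaturing blot, and run the two unboiled lysates together on agarose. Repeat with independent cultures. This comparison deserves most of your effort, because it supplies the answer about size.

Second, if you need HA detection, put the epitope on full-length Orb2 and match the construct to the allele in each culture. Keep its expression modest. The equivalent choice preserves the yeast deletion's shift, although for Orb2 it is only the best starting point.

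Third, run those tagged samples alongside the untagged ones. Additional full-length protein could itself affect assembly, so require the same result from both pairs.

Fourth, if you have a strong reason to retain the fragment, compare normal and deleted Orb2, each with and without it, on one gel. Probe for Orb2 rather than HA so that every lane is visible. Across independent cultures, the difference must persist in the same direction and at about the same size. You need a reproducible fragment-free shift for this test to clear anything, and a pass covers size comparisons only.

Report size from the untagged cells, and make the verified full-length construct your routine reporter.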